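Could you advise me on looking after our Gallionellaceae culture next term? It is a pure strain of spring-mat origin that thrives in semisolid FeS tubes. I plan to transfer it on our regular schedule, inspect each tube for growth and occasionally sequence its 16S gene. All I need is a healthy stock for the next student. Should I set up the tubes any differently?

No change is needed. Tube design becomes a problem when you enrich from a mixed, Gallionellaceae-rich mat. There, soft agarose leaves the family under a tenth of the bacteria, and liquid over an FeS-free shelf makes it a large majority at high dilution. Your strain is already pure and growing well, so you have nothing to enrich.

Transfer a little of the active band into fresh tubes, keep an uninoculated control, and hold the parent culture until new growth appears. Continue your identity checks and stay with the semisolid recipe.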